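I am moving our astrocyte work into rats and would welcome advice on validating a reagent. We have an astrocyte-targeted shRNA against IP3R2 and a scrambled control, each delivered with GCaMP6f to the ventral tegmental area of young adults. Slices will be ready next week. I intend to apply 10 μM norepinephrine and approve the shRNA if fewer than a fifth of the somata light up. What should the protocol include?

Change the acceptance rule, because it could reject a working reagent. In this region of the mouse, even complete IP3R2 deletion can leave most somata responsive, with big oscillations replaced by a prolonged rise of roughly one third the height. Support for that is limited, and rats may differ, so you need your own reference.

Run the scrambled controls first. Even normal mouse tissue gives conflicting results across labs, with no established cause. Should your controls fail to respond, check delivery and imaging on hippocampal astrocytes. Silence after shRNA means nothing while the controls are silent too.

With responsive controls, select transduced cells by a marker unrelated to activity. Record a baseline, apply the drug for three minutes and calculate (F − F0)/F0, holding F0 at its pre-drug value to preserve slow rises. Take one minute from the point where the field exceeds baseline by two standard deviations. Judge the functional effect by maximum amplitude, integrated signal and waveform, summarized per rat. Confirm the knockdown separately by measuring IP3R2 RNA or protein in astrocytes.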